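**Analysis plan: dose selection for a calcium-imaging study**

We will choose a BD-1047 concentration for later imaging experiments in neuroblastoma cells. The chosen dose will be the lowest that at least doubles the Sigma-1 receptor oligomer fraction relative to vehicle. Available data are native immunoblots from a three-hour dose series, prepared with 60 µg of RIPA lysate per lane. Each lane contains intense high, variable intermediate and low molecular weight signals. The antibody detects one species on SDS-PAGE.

**Exclusion.** The high signal will be treated as probable background, since performance on SDS-PAGE does not establish native specificity. This choice governs dose selection. If counting background lifted the vehicle fraction above one half, no concentration could double it, however active the drug.

**Validation.** Before analysing doses, we will blot knockout and unedited cells together under native conditions at 25 and 60 µg. Only signals abolished by knockout will qualify. Weakening of the high signal at 25 µg is expected but will not suffice to classify it. The existing blots will be used only where regions are resolved. Three hours with 2 µM BD-1047 must redistribute signal from low to intermediate.

**Endpoint.** For each lane, we will compute O/(O+P), where O is intermediate oligomer intensity and P is low protomer intensity, without reference to denaturing blots. The doubling criterion will be applied to means across independent cultures.

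**Limitations.** These assignments have little validation across cell lines and antibodies, so conflicting controls will suspend dose selection. The endpoint reflects complexes surviving lysis and does not measure their abundance in living cells.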